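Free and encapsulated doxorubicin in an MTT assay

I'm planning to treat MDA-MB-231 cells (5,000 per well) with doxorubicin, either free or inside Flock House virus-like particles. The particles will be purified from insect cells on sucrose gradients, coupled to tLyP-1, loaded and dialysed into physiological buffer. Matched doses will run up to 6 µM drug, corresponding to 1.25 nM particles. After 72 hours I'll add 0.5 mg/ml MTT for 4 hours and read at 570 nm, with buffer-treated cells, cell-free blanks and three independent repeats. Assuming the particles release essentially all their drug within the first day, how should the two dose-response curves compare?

Apart from the drug, your encapsulated arm contains capsid, RNA and peptide that the free arm lacks, so any carrier toxicity wouldn't cancel against buffer-treated cells. However, 1.25 nM particles is only roughly 10 µg/ml of protein, and these particles don't replicate or carry a known cytotoxic activity. Even a few hundred peptides per particle gives submicromolar tLyP-1. More importantly, the carrier is diluted along with the drug. Around a plausible IC50 of a few tenths of a micromolar to 1 µM, you have only about 0.5 to 2 µg/ml. It would have to be surprisingly potent to shift that part of the curve. Empty particles at the top dose would confirm this cheaply, and dialysis should already have removed the sucrose.

The other difference is timing. Free drug is available immediately, while encapsulated drug becomes available over the first day. Even so, both arms get at least 48 hours with the full dose, and average exposure differs by a third at the very most, probably much less. Doxorubicin accumulates in cells and its damage persists, so that lag should cause only a small shift. Any early uptake advantage from tLyP-1 should also fade, because free doxorubicin enters these cells readily over three days.

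I'd expect the two curves to nearly overlap, with similar IC50 values and similarly low viability at 6 µM. The particle curve may sit slightly to the right, probably by well under twofold. That would show that the drug remains active after loading and release, without establishing or excluding targeting.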